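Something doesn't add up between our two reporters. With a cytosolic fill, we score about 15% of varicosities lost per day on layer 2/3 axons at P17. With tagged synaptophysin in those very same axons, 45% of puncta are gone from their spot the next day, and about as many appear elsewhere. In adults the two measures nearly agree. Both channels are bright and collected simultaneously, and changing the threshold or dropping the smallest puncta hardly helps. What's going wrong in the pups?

Most likely nothing is wrong with the imaging, and you are counting movement as turnover. In young axons, synaptophysin puncta can move, split and merge within minutes, and each relocation scores as one loss plus one gain. Large puncta move too, and travel declines with age. That explains the balanced gains and losses, the failure of size filtering, and the agreement in adults. Overexpression may add to the mobile pool, while the fill may also miss small, real boutons.

To check, image a few axons every 30 seconds for up to 30 minutes. Little true turnover occurs that quickly, and you can follow puncta as they relocate. In your existing data, also split puncta by whether they sit in a varicosity. I would expect more excess losses among those that don't.

In future, use daily synaptophysin stacks for net density, and track individual puncta only in movies. A punctum that sits still during a session may move by tomorrow, and widening the matching radius just captures neighbors. Keep the pups at 37 °C, since transport is temperature sensitive. If the brightest axons show the largest discrepancy, reduce the synaptophysin construct dose.

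Moving puncta could be transport packets or whole terminals, so stain for Bassoon and Homer1 after the last session to see which structures are synaptic. Meanwhile, treat 15% as the better estimate of bouton loss, provided the varicosities stay put in your movies.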